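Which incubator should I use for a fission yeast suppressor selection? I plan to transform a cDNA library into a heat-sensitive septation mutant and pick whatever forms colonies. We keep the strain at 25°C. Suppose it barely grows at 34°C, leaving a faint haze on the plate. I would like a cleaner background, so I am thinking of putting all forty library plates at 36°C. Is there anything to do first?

**Best answer:** Find out whether your mutant fails at 36°C, because its failure at 34°C doesn't tell you. In budding yeast lacking BOI1 and BOI2, some plasmid-borne mutants of full-length BOI1 grow at 26°C, fail at 35°C and grow quite well at 37°C. For those, the right selection temperature is 35°C, and turning up the heat lets unsuppressed cells grow.

Spot identical serial dilutions of your mutant and its parent on matched plates. Incubate them at 25°C, 34°C and 36°C, measuring each temperature, and compare them once the parent has grown up. Select where the mutant fails and the parent grows well, with an empty-vector control alongside.

**Follow-up:** Is that sure to work? Should I expect 34°C to win?

**Reply:** The yeast reversal is known in the BY4741/2 background and isn't established for other genes or organisms, so 36°C may well be cleaner for you. What you can rely on is seeing directly where your own strain fails. Run the spots, and move the library to 36°C if they show failure there with a healthy parent.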